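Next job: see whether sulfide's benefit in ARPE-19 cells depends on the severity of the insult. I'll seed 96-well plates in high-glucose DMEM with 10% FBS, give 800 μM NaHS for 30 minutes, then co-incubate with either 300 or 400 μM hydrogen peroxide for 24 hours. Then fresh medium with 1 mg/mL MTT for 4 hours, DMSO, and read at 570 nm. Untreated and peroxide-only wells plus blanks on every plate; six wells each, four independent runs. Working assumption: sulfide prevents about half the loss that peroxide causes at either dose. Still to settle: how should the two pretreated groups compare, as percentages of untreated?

Let's first ask whether 800 μM NaHS is itself harmful. Sulfide inhibits cytochrome oxidase at much lower concentrations, but the inhibition is reversible, and sulfide escapes or oxidises in shallow wells over roughly minutes to tens of minutes. We then have most of a day for recovery, with plenty of glucose for glycolysis. Lasting toxicity would have to rival the rescue, probably tens of percentage points, to cancel it, which seems unlikely. Sulfide-only wells would check this cheaply.

Next we consider chemistry that could imitate protection. Sulfide can reduce MTT, but after 24 hours and a medium change essentially none should remain. It can also consume peroxide: at roughly 1 per molar per second, the full dose gives a peroxide half-life of about 15 minutes. With much of the sulfide already gone, and cells and any pyruvate competing, we expect partial scavenging at most. That affects how we explain protection, but our assumption already fixes its size.

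So if peroxide alone leaves P percent of the untreated signal, we expect (100 + P)/2 with sulfide. For illustration, 70% at 300 μM and 50% at 400 μM would become 85% and 75%. Provided 400 μM does more damage, the pretreated 300 μM group should read higher, both should remain below untreated, and their gap should be about half the peroxide-only gap. The 400 μM group gains more percentage points, but the fraction of loss prevented is the same.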